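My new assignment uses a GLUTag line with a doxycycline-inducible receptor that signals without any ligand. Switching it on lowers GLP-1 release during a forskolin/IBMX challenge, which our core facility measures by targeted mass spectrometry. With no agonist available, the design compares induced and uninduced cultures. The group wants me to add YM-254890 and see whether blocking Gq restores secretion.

These are still GLUTag cells, so YM will pull down the forskolin/IBMX response even in uninduced cultures. That happens at doses as low as 100 nM and could conceal the recovery I am looking for. I need a challenge that YM spares, and 300 nM phorbol myristate acetate (PMA) is the best starting point.

The catch is that constitutive inhibition can vanish under PMA. My pilot must therefore show both that YM leaves stimulated release unchanged in uninduced cells and that induction still lowers it. If PMA hides the receptor's effect, I will move to 50 mM KCl. It mostly avoids the suppression, but the evidence is thinner, so it gets the same checks.

I will then cross induction with YM or vehicle, collect basal and stimulated samples, and verify blockade using a known Gq-driven calcium response. For each pretreatment, my measure is 100 × (induced / uninduced stimulated secretion − 1). A consistent shift toward zero with YM would point to Gq.

Should only forskolin/IBMX reveal the effect, my answer stays provisional pending genetic confirmation.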